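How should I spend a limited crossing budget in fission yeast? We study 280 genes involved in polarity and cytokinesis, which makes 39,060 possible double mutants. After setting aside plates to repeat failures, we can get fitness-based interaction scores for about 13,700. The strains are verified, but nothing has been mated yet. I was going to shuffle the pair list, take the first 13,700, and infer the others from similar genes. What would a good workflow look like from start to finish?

Pick 51 genes at random and cross each of them with all 279 others, instead of shuffling pairs. Apart from a validation sample, leave pairs among the remaining 229 genes unmeasured.

Your coverage, f, is 35%. With N genes, a shuffled list gives any two about Nf² common partners, or 34 here, even if you equalize crosses per gene. The panel gives them 51. More common partners should make neighbor selection less noisy, which probably explains why panels can win at 50% coverage or below. From 60% upward I would shuffle, and in between there is no clear answer.

To get the panel size, I reserved 700 pairs and took the largest m for which m(N − m) + m(m − 1)/2 fit within 13,000. Fifty-one genes need 12,954 crosses. Choose the reserved pairs randomly outside the panel and lock their scores away.

Before mating anything, look for a comparable dense map and repeatedly thin it to 35% in both patterns. Labs do not all see a benefit, and other imputation methods may prefer other layouts, so estimate the gain yourself.

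Once you have scores, order every gene's neighbors by Euclidean distance across shared partners, corrected for how many there are. Then build 35 predictors for each pair A–B. Five are A's scores with B's closest neighbors that were tested against A. Five are B's scores with A's closest neighbors that were tested against B. The last 25 are scores between the two sets of neighbors, going further down both lists wherever a value is absent. Train a linear regression on the measured pairs, since it tends to outperform a simple average, and predict the rest.

Finally, unlock the reserved scores and correlate them with your predictions. They must never enter a similarity or feature calculation. Testing only on panel pairs could misstate accuracy elsewhere. Expect weaker predictions for positive interactions and for genes that resemble nothing in the panel.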